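An estimate inherits the mistakes in whatever was held fixed to obtain it.

In models of learning to reach, planning noise is often treated as constant, although it probably grows with the fast component of learning. The fit then exaggerates noise in execution, yet matches average performance well.

In lifetime microscopy, protein association is read from how much a tag's fluorescence lifetime shortens. A distant mutation can lengthen the baseline, for unknown reasons. Measured against the unmutated protein's baseline, the mutant seems to associate less than it does.

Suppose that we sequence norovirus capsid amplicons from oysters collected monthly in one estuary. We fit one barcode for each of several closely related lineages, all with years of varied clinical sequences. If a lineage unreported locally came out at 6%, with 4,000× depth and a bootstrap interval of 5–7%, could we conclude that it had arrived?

One reference is again speaking for cases that may differ from it, and the difference can pass for a finding.

| Case | Held fixed | Takes the error |
|---|---|---|
| Reaching | Noise over time | Execution noise |
| Microscopy | Baseline lifetime | Association |
| Oysters | Lineage sequence | Lineage shares |

Resident genomes that share the newcomer's mutations could supply the whole 6%. This is established for wastewater lineages and only suspected in oysters, but it leaves arrival unproven.

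Neither depth nor bootstrapping detects abundance misallocated by barcodes. We can't measure each reference separately, as the microscopist can, so select haplotypes from a full mutation-annotated tree, as WEPP does, fit them, and then sum by lineage. Pool lineages whose haplotypes the amplicons can't distinguish. Also simulate mixtures of real resident genomes alone, and see whether either method invents the newcomer.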